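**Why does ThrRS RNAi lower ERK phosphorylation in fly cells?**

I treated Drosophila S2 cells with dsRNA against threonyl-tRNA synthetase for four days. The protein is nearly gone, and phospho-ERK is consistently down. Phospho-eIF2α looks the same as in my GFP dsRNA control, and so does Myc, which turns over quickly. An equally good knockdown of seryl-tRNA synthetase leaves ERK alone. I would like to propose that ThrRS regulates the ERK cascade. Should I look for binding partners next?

**Best answer**

First measure how fast these cells make protein. After days of synthetase depletion, synthesis can be down by roughly two thirds while blots like yours look normal. Phospho-eIF2α reports only one route to inhibition. Myc abundance equals its synthesis rate divided by its degradation constant, and both have had time to adapt. Loading equal protein also conceals any loss shared across the proteome.

1. On day four, label both knockdowns and the GFP control with [³⁵S]methionine/cysteine for two hours in medium with full nutrients and serum. For background, give extra wells 100 µM cycloheximide 30 minutes before the label.

2. Count acid-precipitable label and normalize to cell number or protein. Relative synthesis is (knockdown − background)/(GFP control − background).

3. Compare the two synthetases. Equally deep knockdowns can affect translation very differently. If SerRS depletion spares synthesis, its normal ERK signal is no evidence that ThrRS is special. Since ERK signaling can influence translation, also deplete ERK and label those cells to estimate how much of any decline could be a consequence.

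4. If synthesis is down, titrate cycloheximide in control cells to bracket the deficit. Treat for all four days, replacing drug and medium daily, because a brief dose does not model prolonged depletion. Confirm with an inhibitor that works differently, such as lactimidomycin.

5. Report phospho-ERK, total ERK and their ratio, since long inhibition can change the total.

If the inhibitors lower ERK phosphorylation as your RNAi does, reduced translation could explain your result. If they do not, general inhibition is an unlikely cause, although selective loss of an ERK regulator remains possible alongside a non-translational role.

The evidence that such markers fail is narrow and comes from human cells, so it cannot predict your deficit. The labeling will tell you whether you have one.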